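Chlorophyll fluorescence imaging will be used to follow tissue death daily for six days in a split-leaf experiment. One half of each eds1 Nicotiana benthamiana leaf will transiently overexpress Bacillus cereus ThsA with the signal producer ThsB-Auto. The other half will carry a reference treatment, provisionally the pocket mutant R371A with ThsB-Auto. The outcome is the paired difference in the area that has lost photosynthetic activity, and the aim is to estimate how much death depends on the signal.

**Reference treatment.** R371A will be replaced. In these leaves it depletes more NAD+ than unstimulated wild type without any ThsB, and it kills tissue in about five days. Both halves would therefore be dying by the final images, and their difference would understate the signal's effect.

**Controls.** Wild-type ThsA with inactive ThsB-Auto E85Q will be the no-signal control. On additional leaves, catalytically dead ThsA N112A with ThsB-Auto will be the NADase-negative control. Neither pairing kills leaves. These contrasts test the need for both catalytic activities, without establishing that the signal acts through the pocket.

**Other pocket mutants.** Any proposed substitute will first be expressed alone beside wild type alone, with NAD+ assayed at 40 hours. Greater depletion will exclude it, however healthy its images look. A mutant that passes must also accumulate and fail to respond to ThsB-Auto.

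**Primary estimate.** Treatments will be randomized to leaf halves in at least three independent experiments. We will report the day-six dead fraction for the active pair minus that for wild type with E85Q on the same leaf.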